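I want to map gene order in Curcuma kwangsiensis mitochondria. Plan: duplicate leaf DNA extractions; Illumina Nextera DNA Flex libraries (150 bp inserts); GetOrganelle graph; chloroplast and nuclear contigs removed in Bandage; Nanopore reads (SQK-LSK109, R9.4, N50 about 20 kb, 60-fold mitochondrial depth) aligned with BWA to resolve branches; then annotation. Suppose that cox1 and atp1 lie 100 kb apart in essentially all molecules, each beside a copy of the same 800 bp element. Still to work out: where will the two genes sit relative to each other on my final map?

I'll follow the two loci from the leaf onwards. Extraction gives me mitochondrial DNA mixed with plastid and nuclear DNA. Shearing separates genes 100 kb apart, but leaves many fragments carrying each gene, its repeat copy and both flanks.

The Illumina library loses that linkage, because a 150 bp insert cannot span 800 bp. GetOrganelle will probably collapse the copies into one node with two entrances and two exits. Could I take the wrong path and put cox1 beside atp1? With short reads alone I could, but the graph retains the alternatives. Nanopore reads with a 20 kb N50 easily cross the element with kilobases of unique sequence on both sides, and at 60-fold depth I expect roughly dozens per copy. R9.4 errors won't disguise flanks that long. For a false join to win, chimeric or recombinant reads would have to rival the true ones, whereas ligation chimeras are rare and scattered, and essentially all the molecules share one arrangement.

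What might I leave behind in Bandage? I could discard a plastid-derived stretch that really belongs to the mitochondrion. That would leave a gap, which long reads anchored in mitochondrial flanks should expose and usually bridge. It would not supply evidence joining the two genes.

Finally, I resolve the branches using reads that span the whole repeat, duplicate that node and annotate the resulting path. No single read needs to cover the full interval. I expect cox1 and atp1 to sit about 100 kb apart on my map, each beside its own copy of the 800 bp element, as they do in the plant.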